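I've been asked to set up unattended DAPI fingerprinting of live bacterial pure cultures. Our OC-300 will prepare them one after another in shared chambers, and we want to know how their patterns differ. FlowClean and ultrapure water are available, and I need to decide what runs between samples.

My instinct is to wash with neat cleaner, but on this sampler neat or 10% FlowClean slightly changes Kocuria rhizophila fingerprints even after two rinses, probably through residual protease. I could mistake that for biology. Neat cleaner doesn't even beat water for some species, whereas 1% cleans about like 10% without the shift. I'll check our strains' fingerprints against water-only washing and their carryover with blanks, expecting around 1–4%. I'm programming 1% FlowClean in ultrapure water through the whole path after every measurement, then two ultrapure water rinses.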